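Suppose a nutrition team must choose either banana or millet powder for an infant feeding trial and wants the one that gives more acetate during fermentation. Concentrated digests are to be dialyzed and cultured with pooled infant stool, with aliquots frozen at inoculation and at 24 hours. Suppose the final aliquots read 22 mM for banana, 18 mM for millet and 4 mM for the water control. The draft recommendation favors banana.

**Do excesses of 18 and 14 mM over the control justify choosing banana?**

They do not suffice. Cultures of digested powders often hold unequal amounts of acid at the outset, dialysis notwithstanding. An endpoint excess includes that inequality, which here could be larger than banana's 4 mM lead.

**What should the team measure and calculate?**

It should assay the aliquots frozen at inoculation. The correction to reach for first is each vessel's final value minus its initial value, less the same change in the control. If banana began at 9 mM, millet at 2 mM and the control at 1 mM, banana would score (22 − 9) − (4 − 1) = 10 mM and millet (18 − 2) − (4 − 1) = 13 mM. These are net gains, since any acetate consumed goes uncounted.

**Which food should go forward?**

That depends on the early aliquots. If their differences are tiny beside 4 mM, keep banana. If they are substantial, report them and choose the food with the larger corrected gain, which in this illustration is millet.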